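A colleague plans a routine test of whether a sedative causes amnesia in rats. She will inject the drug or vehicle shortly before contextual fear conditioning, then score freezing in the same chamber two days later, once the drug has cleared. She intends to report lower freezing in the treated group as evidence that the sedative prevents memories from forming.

A drug-free test could miss an association that appears only under the drug. In mice, silencing hippocampal somatostatin cells during shocks leaves fear that renewed silencing reveals, although labs' results vary. That is a reason to check her sedative.

She should test before dosing, under the training dose and after washout, in both the original chamber and a novel one, in counterbalanced order. Sedation can resemble freezing, so vehicle-trained and unshocked drug-exposed rats need identical test doses. A reversible rise beyond theirs would indicate stored fear. I recommend adding these sessions before she claims impaired formation.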